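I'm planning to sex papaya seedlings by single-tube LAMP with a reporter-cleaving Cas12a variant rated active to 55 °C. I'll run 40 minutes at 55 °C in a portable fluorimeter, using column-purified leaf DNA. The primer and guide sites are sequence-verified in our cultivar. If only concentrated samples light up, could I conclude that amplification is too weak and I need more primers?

Best answer: Most people would suspect a target mismatch, but your sequencing rules that out.

Notice instead that you're running a detector at its limit to accommodate the reaction feeding it. When a detector generates many signals per input molecule, weak output may reflect its own condition even though input is plentiful. Your Cas12a could be struggling amid ample amplicon, and extra primers might suppress it further.

That's only a suspicion for your variant. However, SfaTnpB also tolerates 55 °C alone, yet can go dark there in a LAMP mix, for unsettled reasons, and does best around 46–48 °C. A one-pot optimum can sit below both the nuclease's rating and ordinary LAMP temperatures.

Scan your full mix from 54 to 42 °C in two-degree steps with 1,000 copies and blanks, judging by reporter fluorescence. Separately, give the nuclease heat-inactivated amplicon with and without primers and polymerase. Reduce whichever inhibits, then repeat the cooler runs to see which reliably detects your most dilute DNA with negative blanks.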